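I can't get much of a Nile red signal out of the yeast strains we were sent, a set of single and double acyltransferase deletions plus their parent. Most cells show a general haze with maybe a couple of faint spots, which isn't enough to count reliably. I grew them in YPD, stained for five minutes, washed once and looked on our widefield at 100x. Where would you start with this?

I'd start with the filter set. Nile red in membranes emits red, while in droplets it emits yellow-gold, so a Texas Red or mCherry cube gives just this sort of haze. Try a YFP or GFP cube, with excitation around 470 to 510 nm and emission around 520 to 570 nm.

The next suspect is growth phase, since cells dividing in YPD have only a few small droplets. Compare a log culture of the parent with one grown for 24 to 48 hours, viewing both in green and red. That separates the two causes in one session, and the stationary parent should show several bright spots per cell.

If it is still dim, look at the staining. Wash the cells into PBS first, because YPD fluoresces, then stain at an OD600 of about 1 with 1 µg/ml Nile red from a fresh DMSO stock for 10 to 15 minutes. Skip the final wash, as the dye leaves readily. Focus in brightfield to limit bleaching, and take stacks at 0.3 µm steps.

Should the haze persist, switch to BODIPY 493/503 at 1 µg/ml, which is usually easier to count, and fix for 15 minutes in 4% formaldehyde to stop dye efflux. Optimise on the parent, because a dga1Δ lro1Δ double, if you have one, really does have few droplets at 30 °C. If you need more in that strain, try 24 hours at 37 °C in synthetic medium to raise its steryl ester content, growing any comparison strains the same way.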